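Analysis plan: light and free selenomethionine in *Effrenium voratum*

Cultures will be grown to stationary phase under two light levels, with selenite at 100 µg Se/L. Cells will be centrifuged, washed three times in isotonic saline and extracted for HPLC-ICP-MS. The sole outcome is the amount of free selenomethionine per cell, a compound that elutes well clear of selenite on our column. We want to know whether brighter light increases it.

The saline washes will be used as proposed.

Wash composition matters when a result includes the selenite peak or suffers interference from it. Extracts of selenite-grown *E. voratum* contain more selenite after plain saline washes than after washes with 25 mM phosphate. Any figure for "intracellular selenite" therefore depends on preparation, as does any percentage with selenite in its denominator. The amounts of organic selenium change little.

Our only outcome is the absolute amount of an organic compound whose peak is well separated from selenite. Leftover selenite enters neither the integration nor the calculation, so lowering it would not improve the comparison between light levels.

All cultures will receive three cold saline washes with identical timing, followed by the same extraction. We will count the cells recovered after washing, quantify selenomethionine against standards and divide the amount in each extract by its cell count. The reported result will be the difference in selenomethionine per cell between light levels, with independent cultures as the replicates.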